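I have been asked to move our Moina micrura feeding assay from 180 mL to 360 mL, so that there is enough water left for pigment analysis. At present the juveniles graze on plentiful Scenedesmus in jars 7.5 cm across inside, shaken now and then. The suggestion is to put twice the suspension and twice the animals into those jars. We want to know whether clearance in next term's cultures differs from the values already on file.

Doubling the animals preserves their density, but topping up takes the water from about 4.1 to 8.1 cm deep. Deepening at a fixed diameter lowers Moina clearance, while widening at a fixed depth generally raises it. That is established for depths of roughly 3–6 cm, and I have no grounds to treat 8 cm as safe. I could end up blaming the cultures for a change I made myself. Matching oxygen and grazer-free counts would not reassure me, because the effect occurs even then.

My first choice is to keep the 180 mL assay and pool two jars for pigments. If each sample must come from one jar, I will proceed as follows.

First, I will keep the ratio of depth to diameter. Both dimensions scale by the cube root of two, 1.26, giving a jar about 9.5 cm across filled to 5.1 cm. Equal ratios have not been shown to give equal clearance, so this jar needs testing.

Second, I will fix the difference that matters before seeing any counts. For our purposes I choose 15%.

Third, I will run both setups at once, each with six grazed and six grazer-free jars. Animal size, animals per millilitre, food, light and mixing will match, and I will keep the algae evenly suspended.

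Fourth, I will calculate each jar's clearance as volume × ln(final control density/final grazed density), divided by animal number and hours, using that setup's own controls. Then I will put a confidence interval on the difference between setups.

If the interval lies wholly within 15% either way, I will adopt the larger jar. If it leaves the question open, I will add replicates. If the gap is large enough to matter, I will keep measuring clearance at 180 mL and run separate jars for pigments.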